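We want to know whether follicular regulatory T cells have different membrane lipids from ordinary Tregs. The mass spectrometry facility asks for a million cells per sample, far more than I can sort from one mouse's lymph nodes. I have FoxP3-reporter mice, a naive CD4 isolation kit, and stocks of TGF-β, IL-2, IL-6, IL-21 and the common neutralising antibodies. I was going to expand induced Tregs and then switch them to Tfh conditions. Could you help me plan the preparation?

Skip the switch to Tfh conditions. IL-6, IL-21 and IL-2 blockade erode FoxP3 in culture-induced Tregs, and because a reporter can persist after the protein disappears, you could end up measuring the lipids of the wrong cells. TGF-β can induce both FoxP3 and CXCR5, provided you leave the cells with their own IL-2.

1. Coat flat-bottom 96-well plates with anti-CD3 and anti-CD28 at 2 µg/mL apiece. Put 4×10⁴ naive cells into each well in 200 µL complete RPMI.
2. At seeding, supply TGF-β, anti-IFN-γ and anti-IL-4 and nothing more. Begin titration at 5 ng/mL TGF-β and 10 µg/mL of each antibody. Even a day's delay in TGF-β costs you nearly all the CXCR5.
3. In a pilot, set your gates using wells lacking TGF-β, wells given IL-2, and wells given IL-6 plus IL-21. Added IL-2 favours ordinary Tregs, so that condition can also supply your comparison cells.
4. Leave the cultures in place until day 3.5. FoxP3 comes first, so few double-positives on day 1.5 is normal.
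5. Sort CXCR5+ reporter-positive cells, budgeting for about 40% of the culture. Too many cells with FoxP3 alone suggests excess IL-2 or late TGF-β. Too many with CXCR5 alone suggests insufficient IL-2.
6. Confirm FoxP3 protein in a fixed aliquot. Look for high Bcl6 and PD-1, low CD25, and expression of GITR and c-Maf. Check that live sorted cells suppress Tfh-driven switching of B cells to IgG1.
7. Reach your million cells by adding wells, because crowding probably changes IL-2 levels. Wash and extract both populations identically.

The expected yield comes from one laboratory, so size the full run from your pilot. These cells resemble natural Tfr cells in markers and suppression, but their lipids may differ. Confirm your main findings in freshly isolated cells, pooling mice if necessary.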